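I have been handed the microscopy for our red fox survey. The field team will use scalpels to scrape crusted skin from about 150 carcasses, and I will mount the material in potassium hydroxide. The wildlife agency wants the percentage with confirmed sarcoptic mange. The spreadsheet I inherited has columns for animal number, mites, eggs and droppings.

First, I need two more columns, each with a definition and reference pictures. Mite fragments will cover detached mouthparts, body pieces and legs. Eggshell fragments will cover split shells, halves, slivers and scraps, with a colleague checking doubtful ones. Scalpels chop mites and larvae leave broken shells, so an infested fox may yield nothing whole, and I could search its entire slide yet tick nothing. I don't know how often that happens in foxes. To find out, I will divide positive animals by animals examined, both with and without the new columns.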